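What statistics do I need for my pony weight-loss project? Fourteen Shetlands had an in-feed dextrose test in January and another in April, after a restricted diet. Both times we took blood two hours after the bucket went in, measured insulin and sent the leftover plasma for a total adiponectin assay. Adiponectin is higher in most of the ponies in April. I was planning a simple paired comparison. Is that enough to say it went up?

Yes, a paired comparison suits these data.

Leftover two-hour plasma causes trouble when the assay measures high molecular weight (HMW) adiponectin. A dextrose meal can lift that fraction by roughly a fifth to a half, and unevenly between animals, so it has to be measured in blood taken before feeding. You measured total adiponectin, which appears to stay steady through the test. Your tubes are fine to use, and there is no reason to bleed the ponies again.

Subtract each pony's January concentration from its April concentration. Plot the fourteen pairs with a line joining each, then run a Wilcoxon signed-rank test on the differences. Report the median change with a confidence interval, along with how many ponies went up. Keeping the pairs together matters because individuals can start at very different concentrations.

If the analysis supports an increase, say that total adiponectin rose over the diet period. Without a control group, you cannot fully separate the diet from other things that changed between winter and spring.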